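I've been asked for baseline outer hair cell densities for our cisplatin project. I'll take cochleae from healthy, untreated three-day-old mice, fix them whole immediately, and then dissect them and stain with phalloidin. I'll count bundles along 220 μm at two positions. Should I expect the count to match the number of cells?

I'm using a part to stand for the whole, which is risky whenever the two can separate. I remember that a fluorescent reporter in roots can leave the cell that made it and light up cells that never expressed it. The hair cell version is decapitation: after cisplatin, a bundle can remain without its body, so a survivor has to show both.

But that needs an injury, and time for the body to be lost. These cochleae will meet no drug, spend no time in culture, and be fixed before I dissect them. Nothing will have produced such remnants.

I expect one bundle per cell, in the usual three rows. I'll use phalloidin alone and report the counts per 220 μm for each position.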